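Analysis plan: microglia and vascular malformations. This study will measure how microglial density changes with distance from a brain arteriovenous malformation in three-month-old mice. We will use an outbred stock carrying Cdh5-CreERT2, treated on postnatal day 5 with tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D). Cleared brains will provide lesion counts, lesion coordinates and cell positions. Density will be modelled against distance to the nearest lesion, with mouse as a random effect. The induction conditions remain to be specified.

Conventionally, one would reduce a standard transduction dose, but even 1×10⁹ genome copies yields some 60 lesions in P5 Cdh5-CreERT2 pups, crowding the brain and compromising survival. We will instead calculate dose as the target count multiplied by 1.6×10⁷ copies, giving approximately 3×10⁷ for two lesions and survival into adulthood. Because this relationship is tentative and may differ in our outbred stock, we will first compare 1×10⁷, 3×10⁷ and 1×10⁸ copies. We will adopt the dose whose whole-brain mean is nearest two, provided that animals reach three months.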